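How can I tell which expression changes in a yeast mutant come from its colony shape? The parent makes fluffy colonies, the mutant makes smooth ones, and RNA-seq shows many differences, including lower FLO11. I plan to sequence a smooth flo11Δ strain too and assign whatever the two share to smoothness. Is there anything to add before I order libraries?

**Best answer:** Add a smooth mutant that keeps expressing FLO11, such as cis3Δ. Losing structure can change expression very little, whereas deleting FLO11 shifts many genes, even its own regulators. Your overlap could therefore reflect low Flo11 in both strains.

Confirm that cis3Δ is smooth and retains most FLO11 expression, since this may vary by background. Calculate fold changes against the parent, and estimate the shape effect from the equally smooth strain that changes least. Only changes of similar size in every smooth strain are candidate effects of smoothness.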